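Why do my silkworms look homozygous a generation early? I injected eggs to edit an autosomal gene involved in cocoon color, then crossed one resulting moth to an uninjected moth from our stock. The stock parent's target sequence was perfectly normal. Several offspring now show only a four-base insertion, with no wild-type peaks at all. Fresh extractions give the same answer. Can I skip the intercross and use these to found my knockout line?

Not yet. A true homozygote normally needs the edit from both parents. Your stock moth may carry a deletion that removes a primer site. Its intact chromosome would give a normal trace, while offspring inheriting the deletion would show only the other parent's insertion.

Count copies in that parent's DNA and in the offspring, using quantitative or digital PCR against a single-copy autosomal reference. Place the assay near the target but clear of the insertion, and validate it locally. A ratio near 1 means two copies, and 0.5 means one. If you find two, resequence with primers farther out and check parentage.

Also revisit any stock samples that gave no band. Test the target exon, a neighboring exon and an unlinked control. Repeated target failure with a good control suggests a homozygous deletion, which you can map with further amplicons and confirm in cDNA.

Breed single pairs with two verified copies each, and check offspring before merging families. Screen the parents of your controls too, since hidden carriers can produce mutants there.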